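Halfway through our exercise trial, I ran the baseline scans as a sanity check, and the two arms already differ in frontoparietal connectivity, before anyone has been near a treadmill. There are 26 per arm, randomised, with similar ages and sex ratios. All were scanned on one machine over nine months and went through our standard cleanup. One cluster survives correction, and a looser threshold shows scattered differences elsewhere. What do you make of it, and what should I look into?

This is most likely chance, and it doesn't mean the trial is compromised. With sound randomisation and identical treatment of the arms, any baseline difference is chance by definition. Even valid correction lets a cluster through about one time in twenty, more often if you tried several seeds or networks, and scattered differences at a looser threshold are what noise looks like.

I'd make a few quick checks and then carry on:

- Check the correction first. Parametric cluster inference with a forming threshold of p < 0.01 inflates false positives, so rerun with about 5,000 permutations, using p < 0.001 or TFCE. If the cluster disappears, there is little to explain.
- Compare motion and retained minutes between arms, and plot each person's cluster value. If your cleanup censors frames, check whether connectivity tracks the proportion retained, which mean motion in the surviving frames can miss. A few poor scans can drive a result at this size, so apply the same quality rules to everyone, blind to arm.
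- Plot the cluster values against scan date and time of day, marking any scanner service or pipeline change. If the arms were scheduled differently, reprocess with one software version, adjust for any scanner change, and interleave the remaining visits.
- Confirm that allocation was concealed, the labels are right, and nobody dropped out after learning their arm. If people knew their allocation before the baseline scan, report that, and scan before randomising where you still can.

For the final analysis, model follow-up connectivity with arm as the predictor and baseline connectivity as a covariate, plus any stratification factors. That handles chance imbalance and usually improves power. Change scores alone are vulnerable here, because the arms will tend to converge through regression to the mean, which can mimic or hide an exercise effect. For the same reason, don't adopt this cluster as an outcome region.

Don't rerandomise or rebalance the arms. Record this look, tell the trial statistician, and lock the analysis plan before anyone examines follow-up data by arm.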